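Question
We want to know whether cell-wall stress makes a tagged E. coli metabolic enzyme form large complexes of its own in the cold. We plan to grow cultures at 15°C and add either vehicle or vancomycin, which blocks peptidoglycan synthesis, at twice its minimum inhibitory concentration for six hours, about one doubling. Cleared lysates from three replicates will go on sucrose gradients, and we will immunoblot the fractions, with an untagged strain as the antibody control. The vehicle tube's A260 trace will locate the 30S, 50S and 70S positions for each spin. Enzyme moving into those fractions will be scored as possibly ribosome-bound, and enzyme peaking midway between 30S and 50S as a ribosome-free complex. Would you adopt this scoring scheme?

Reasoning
The scheme treats position in a gradient as evidence of identity. The label "possibly ribosome-bound" claims little and is reasonable. The label "ribosome-free" requires that no ribosomal material sediment between 30S and 50S, so that assumption needs testing.

Antibody cross-reaction could create a false peak, but the untagged strain covers this. Differences between tubes could shift the markers, although matched gradients in one spin and three replicates make a consistent displacement unlikely. Vancomycin normally enters E. coli poorly, but the dose is set relative to its inhibitory concentration, and cold is known to increase susceptibility. None of these undermines the scheme.

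The contents of the gap are more troubling. It is established ribosome biology that immature large subunits sediment at roughly 40S, and that their assembly is sensitive to cold. Vancomycin does not target ribosomes, so a large assembly defect cannot be assumed. However, six hours of inhibitory stress at 15°C could alter the pool of immature or partly degraded subunits. An enzyme bound to those particles would peak exactly where the scheme declares it ribosome-free.

The vehicle comparison might seem to solve this, since both cultures are cold. It would reveal binding caused by cold alone, but stress-induced binding to precursors would look just like the desired result. Recording the treated tube's absorbance would not settle it either, because an immunoblot can detect enzyme on particles too scarce to give an A260 peak. The distinction therefore needs a test of whether the particle depends on RNA.

Any lysate giving the intermediate peak should be split and rerun with and without RNase, under conditions that visibly destroy the ribosomal subunits. Movement of the enzyme toward the top would indicate an RNA-dependent particle. An unchanged peak would support a ribosome-free complex, though it would not show that the enzyme is the only component.

The scheme should not be adopted as written. The gradients can proceed, with the midway peak scored as an unassigned particle of about 40S until it survives RNase digestion.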